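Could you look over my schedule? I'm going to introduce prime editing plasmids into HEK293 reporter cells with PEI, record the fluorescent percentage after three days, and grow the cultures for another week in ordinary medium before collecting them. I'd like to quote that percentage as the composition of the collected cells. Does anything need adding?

Add a measurement on collection day, and quote that one. Without selection, the edited share of HEK293 reporter cultures drops considerably after day three, particularly with PEI, although the edit is permanent and recovered, corrected cells grow normally. Use a gentler reagent such as TransIT-LT1 to reduce the loss.

Alternatively, integrate a selectable editor with a CAG promoter in place of CMV, and if editing is poor, check its expression before changing guides.

For your schedule, switch reagents and book the cytometer to read replicates on both days.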